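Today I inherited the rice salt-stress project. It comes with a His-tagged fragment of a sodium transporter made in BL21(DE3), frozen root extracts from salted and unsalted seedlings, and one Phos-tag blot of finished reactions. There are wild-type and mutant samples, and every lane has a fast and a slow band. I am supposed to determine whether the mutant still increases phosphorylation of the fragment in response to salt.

These bands arise because Phos-tag slows molecules that carry phosphate, whenever they acquired it. My fragment spent hours inside bacteria before meeting any root extract, and the host could have phosphorylated it even though it has no kinase domain. An inactive mutant extract could therefore give two bands too. There is little evidence on how common this is, so I need to examine my own stock.

I will start by running it with and without phosphatase on both Phos-tag and ordinary gels. If I see a phosphatase-sensitive slow band only on Phos-tag, the stock is already phosphorylated. Otherwise, I can go straight to the assay.

Provided the kinase needs no priming phosphate, I will strip a shifted stock with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂. I'll pilot doses and times, starting around six hours at 37 °C, to find where the slow band levels off. I'll keep a mock tube alongside and watch for precipitation or breakdown.

Leftover phosphatase would fight the kinases, so Ni-NTA repurification comes next, followed by dialysis into kinase buffer free of phosphate and EDTA. Before aliquoting, I'll check how much shift remains.

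All reactions will use that batch, initially with 2 µg fragment, 30 µg extract protein and 50 µM ATP for three hours at room temperature. I need a no-extract control and, above all, complete reactions stopped at time zero. With f = slow/(slow + fast), my result is f(end) − f(zero).

I'll compare salted with unsalted samples within each genotype on the same gel, verify loading on an ordinary gel, and confirm that phosphatase reverses the new shift. Any difference will reflect the extract's overall balance of kinases and phosphatases, so I cannot assign it to one enzyme.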